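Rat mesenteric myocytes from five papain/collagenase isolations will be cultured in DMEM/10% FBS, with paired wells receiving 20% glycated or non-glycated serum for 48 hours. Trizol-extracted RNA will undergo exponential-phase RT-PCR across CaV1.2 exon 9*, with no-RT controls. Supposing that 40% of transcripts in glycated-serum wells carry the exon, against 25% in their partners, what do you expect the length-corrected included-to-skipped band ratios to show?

Exon 9* adds only 75 nucleotides, so primers on either side give two closely related products, and the shorter, skipped form could amplify slightly better while the longer one binds more dye. Neither should matter much here. Length correction removes the dye effect, and stopping in exponential phase limits plateau distortion and heteroduplex formation. Any small remaining efficiency difference would multiply both groups' ratios by about the same factor and cancel in the paired comparison. The no-RT controls check for products arising from contaminating DNA.

The bands should therefore follow the transcript proportions. Glycated-serum wells should give an included-to-skipped ratio of 40:60, or about 0.67, and their partners 25:75, or about 0.33. The skipped band remains the stronger in both, but the ratio doubles, corresponding to a rise in inclusion of 15 percentage points, or 1.6-fold.

Analysed as five pairs, one per isolation, a consistent shift of that size would support the conclusion that glycated serum favours exon 9* inclusion in these cultured myocytes.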